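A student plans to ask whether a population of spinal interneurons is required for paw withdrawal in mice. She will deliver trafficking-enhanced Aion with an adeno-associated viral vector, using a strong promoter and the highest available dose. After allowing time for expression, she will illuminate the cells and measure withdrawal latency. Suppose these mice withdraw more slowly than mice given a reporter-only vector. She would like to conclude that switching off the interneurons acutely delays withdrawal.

**1. Why would slow withdrawal be insufficient for her conclusion?**

The mice might have been slow before illumination. In fly larvae, high expression of enhanced Aion impairs nociceptive behaviour without the activating light having been given. The basis is narrow, being one behavioural test involving one pair of interneurons. It remains unsettled whether this carries over to mice or viral delivery, so she must measure their baseline.

**2. Why start with less opsin?**

Maximal expression is unnecessary in the systems where doses are known. In larvae, 5×UAS suffices for light-induced inhibition, while the defect occurs at 20×UAS. A low DNA dose also silences electroporated neurons in rat hippocampal slice cultures. Neither figure converts into a viral dose, but both favour a modest starting point.

**3. What should she do?**

She should begin with a lower dose and measure latency before the first activation in both Aion and identically housed reporter-only mice, scoring blind. If the Aion group is already slower, she should first try reducing expression. If the groups match, she should illuminate, retest and compare their changes from baseline.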